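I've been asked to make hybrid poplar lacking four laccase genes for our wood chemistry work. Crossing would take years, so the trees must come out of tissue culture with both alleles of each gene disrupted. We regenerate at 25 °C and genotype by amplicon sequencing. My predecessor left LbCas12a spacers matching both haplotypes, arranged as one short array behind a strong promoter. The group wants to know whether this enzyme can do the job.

A quick run with this plasmid could make me blame the enzyme for a weakness of the construct. In stable rice, compact arrays can edit poorly even with their own strong promoter and terminal ribozymes, despite Cas12a's processing ability. Getting almost every allele takes a dedicated Pol II guide cassette together with ribozymes around each crRNA.

So my lead candidate will have four hammerhead-crRNA-HDV modules, assembled by Golden Gate under a strong Pol II promoter that works in poplar. The nuclease gets another promoter.

I can't assume the advantage transfers. Its mechanism is unsettled, findings vary among labs, and the guidance comes from a few rice guide sets at 32 °C. My cultures are cooler and a different species.

I'll therefore regenerate 30 or more independent events for both layouts, holding the spacers constant. Each locus gets a call of wild type, monoallelic, biallelic or chimeric. The share biallelic at all four, f, picks the winner, and ln(0.05)/ln(1-f), rounded up, tells me how many events give a 95% chance of one such tree.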